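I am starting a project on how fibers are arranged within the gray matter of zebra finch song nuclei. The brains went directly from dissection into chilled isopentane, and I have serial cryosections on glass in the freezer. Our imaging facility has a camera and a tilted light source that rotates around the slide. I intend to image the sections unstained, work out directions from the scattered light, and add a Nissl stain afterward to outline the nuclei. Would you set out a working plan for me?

Your intended order is right for this measurement, which is called computational scattered light imaging. Gray matter runs into trouble when formalin-fixed, paraffin-embedded sections are dewaxed before scanning. Their gray matter orientations fade into noise and return only partly with staining, so those slides should be scanned in the wax. Your brains were frozen straight after dissection, and fresh-frozen sections can be measured as they are. There is no reason to embed them.

1. Bring the slides to room temperature in a closed box to limit condensation. Choose sections without folds or tears through the nuclei.
2. Wipe the glass around and beneath the tissue, and avoid scratched slides, since both dirt and scratches produce artifacts.
3. Tilt the light to about 45°. Find an exposure on one of your own sections that avoids saturation at every lamp position.
4. Record a complete revolution in increments of 10–15°, without changing the exposure or moving the slide.
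5. Photograph a diffuser at those same positions. Blur and normalize these images, then divide each tissue frame by its counterpart to remove uneven lighting.
6. Trace each pixel's intensity around the revolution and identify peaks separated by roughly 180°. Calculate the in-plane orientation of each pair as (φ₁ + φ₂)/2, modulo 180°. Keep additional pairs, because they represent crossings.
7. Examine the nuclei themselves for distinct peaks and locally consistent directions that carry over into the next section. A clean result in a nearby tract does not validate the gray matter.
8. Apply the Nissl stain, image the section again, and align the nuclear outlines with your direction map.

Use the unstained scans for all comparisons between birds so that preparation is the same throughout. Report the results as tissue fiber orientations, since scattering cannot tell axons from other aligned structures.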